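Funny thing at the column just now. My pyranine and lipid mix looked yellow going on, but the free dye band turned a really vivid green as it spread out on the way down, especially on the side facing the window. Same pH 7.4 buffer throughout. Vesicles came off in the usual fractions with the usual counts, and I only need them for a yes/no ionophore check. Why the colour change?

You were seeing pyranine's fluorescence take over as the dye became diluted, which is perfectly normal. Three things contribute:

1. Concentrated pyranine looks yellow because it absorbs violet and blue light. That light is used up in a thin surface layer, and some of the emission is reabsorbed or quenched, so you mostly see the transmitted colour.
2. As the band spreads, the exciting light reaches more of it and those losses fall. Dilute pyranine is a very efficient emitter at about 510 nm, hence the vivid green.
3. Daylight supplies plenty of near-UV and blue excitation, so the side facing the window glows most.

No pH change is needed to explain it, and with the usual fractions and counts, your vesicles are fine for the ionophore check. Next time you can put the glow to use: a blue or UV torch makes it easy to see the gap between the vesicles and the free dye, so you know when to stop collecting.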